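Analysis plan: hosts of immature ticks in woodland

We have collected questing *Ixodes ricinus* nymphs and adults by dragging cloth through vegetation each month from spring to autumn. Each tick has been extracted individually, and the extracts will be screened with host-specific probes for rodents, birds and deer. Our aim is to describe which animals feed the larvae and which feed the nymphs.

A hasty analysis would label every adult detection a nymphal meal, crediting larval hosts with nymphs they never fed. Larval host DNA can survive both molts and may be detected about as often as nymphal host DNA, sometimes alone.

We will therefore estimate larval hosts from questing nymphs and report all adult detections, including single ones, as "larval or nymphal meal, stage unresolved." Extracts will run in triplicate. Two hosts in an adult will both count if negative controls are clean and cross-hybridization is excluded. Within each stage, we will divide each host's detections by all host detections, counting it once per tick, and compare months.

Claims about nymphal hosts must survive the calculation (A − fL)/(1 − f), where A and L are the host's shares in adults and nymphs. Assuming comparable cohorts and detectability, we will vary f, the larval fraction of adult detections, widely, excluding values that give negative shares.

Evidence on carryover is thin and differs among laboratories, so we will check it in adults reared on two known hosts.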